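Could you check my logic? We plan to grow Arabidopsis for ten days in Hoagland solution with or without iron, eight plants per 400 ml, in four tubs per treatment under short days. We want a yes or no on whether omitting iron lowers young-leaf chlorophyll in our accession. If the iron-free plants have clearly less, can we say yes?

Your plants share a small volume, and dividing a supply tends to weaken any response that depends on it. Here that supply is manganese and zinc, which appear to deepen chlorosis by entering through the induced iron-uptake system. Crowding, or diluting both metals, keeps leaves greener. That is why the strongest yellowing calls for one plant per 400 ml and both metals at full strength.

To mislead you, however, this would have to hide the difference, or your claim would have to concern its size. You are supposing a clear difference and asking only whether it exists. Keep your eight plants per tub, and if chlorophyll falls, say yes.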